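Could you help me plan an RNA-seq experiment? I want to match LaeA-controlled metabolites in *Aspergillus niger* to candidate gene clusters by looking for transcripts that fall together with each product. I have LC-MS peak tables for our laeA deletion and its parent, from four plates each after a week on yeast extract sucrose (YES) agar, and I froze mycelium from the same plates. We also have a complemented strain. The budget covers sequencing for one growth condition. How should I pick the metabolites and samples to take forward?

Repeat the metabolite comparison on Czapek yeast autolysate (CYA) agar, and spend the sequencing budget on those cultures. Your matching strategy needs products that fall in the mutant. On YES, a strain without LaeA continues to make asperrubrol, atromentin and JBIR86, although it loses all three on CYA. Your present tables could therefore exclude some of your best targets.

1. Grow replicate plates of the parent, deletion and complemented strain on CYA for seven days at 25 °C in darkness. That timing is workable for metabolites, but transcripts may peak sooner, so freeze mycelium from earlier days too.
2. Extract three plugs per plate and run your existing LC-MS method.
3. Shortlist compounds that fall in the deletion and return on complementation. Keep a second list of those that rise.
4. Measure culture pH, since the deletion acidifies poorly and this could affect both transcripts and products.
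5. Sequence the CYA samples and look for clusters that follow your shortlist.

You will detect nearly as many compounds as before. Keep the YES tables as a separate result for that medium.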